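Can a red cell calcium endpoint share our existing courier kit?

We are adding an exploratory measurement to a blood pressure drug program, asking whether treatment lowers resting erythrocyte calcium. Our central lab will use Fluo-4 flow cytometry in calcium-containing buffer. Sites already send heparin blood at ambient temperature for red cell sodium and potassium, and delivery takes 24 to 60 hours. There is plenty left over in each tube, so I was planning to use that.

Add a separate, chilled tube. Room temperature suits sodium and potassium gradients, but it lets cells deplete their ATP and become permeable to calcium. Your endpoint would partly reflect courier speed, and ambient EDTA would have the same fault. What appears to count is delivering fueled, intact cells to the buffer, even if their pumps idle on the way.

Have sites fill a citrate-phosphate-dextrose-adenine (CPDA) tube to the mark, refrigerate it immediately and send it at 4°C, protected from freezing, alongside healthy blood treated identically. The citrate has little effect on the starting signal. At the central lab, assess hemolysis, wash and stain with glucose and calcium, and acquire at a set time after fluorescence levels off.

Support for this is slim and comes from microscopy, and labs do not all agree, so verify it on your cytometer. Run participant and healthy samples fresh and at 24, 48 and 72 hours, shaking them occasionally. Each stored-to-fresh ratio should depart from one by much less than the anticipated drug effect. Otherwise, measure at the sites.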